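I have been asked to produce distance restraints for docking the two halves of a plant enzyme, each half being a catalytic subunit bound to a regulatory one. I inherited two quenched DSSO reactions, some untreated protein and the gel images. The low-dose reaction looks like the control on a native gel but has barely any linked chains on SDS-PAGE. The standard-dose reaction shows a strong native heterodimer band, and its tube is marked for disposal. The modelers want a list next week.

My restraints are only useful if they come from assembled enzyme, so the choice of tube comes first. Picking the prettier lane could cost me most of my links. A DSSO-treated complex can separate during native electrophoresis while remaining whole in solution. Nobody knows how common that is, so I need to test this sample.

I will run the standard-dose reaction and the untreated protein through one size-exclusion column, at similar concentrations in physiological buffer. The resin must distinguish two, four and eight subunits. If the treated peak matches the control, I will digest it, even if it splits on another gel. If there are extra peaks, I will take only cleanly resolved tetramer, and give up on the tube only if too little remains.

I should also warn the modelers that links between the halves may be scarce. A small or lysine-free contact offers little to bridge at any dose, so they must not treat unlinked surfaces as excluded from the interface. For observed links, I will suggest an alpha-carbon limit of about 26 Å.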